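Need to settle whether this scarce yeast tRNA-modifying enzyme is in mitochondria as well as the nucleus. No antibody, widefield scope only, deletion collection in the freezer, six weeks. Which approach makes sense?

I'd tag the gene at its own locus and do fractionation with protease protection, blotting for the tag. A small mitochondrial pool of a scarce enzyme could easily be invisible on a widefield scope.

1. In weeks 1 and 2, add a C-terminal 3xFLAG or 13xMyc tag by PCR, leaving any N-terminal presequence free. Check function against the deletion strain if it has a phenotype, or by assaying the modification. Also run MitoFates or TargetP and look for two in-frame start codons, since alternative starts distribute Trm1 and Mod5 between compartments.

2. In weeks 3 and 4, grow 1 to 2 liters in glycerol or lactate medium to boost mitochondria. Spheroplast, homogenize, clear at 1,500 g, pellet at 12,000 g, and purify on a sucrose step gradient. Blot 20 to 50 µg per lane alongside mitochondrial, nuclear and cytosolic markers, such as porin, Nop1 and Pgk1. Tagged markers will do if you can't borrow antibodies.

3. Treat intact, hypotonically swollen and Triton-lysed mitochondria with about 50 µg/ml proteinase K for 20 minutes on ice, then stop with PMSF. A matrix enzyme should survive until detergent is added, tracking a matrix control such as Hsp60, while Tom70 and nuclear contaminants disappear earlier. Use fresh mitochondria, because freezing makes them leaky.

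4. In weeks 5 and 6, repeat the prep and test a mutant lacking the predicted presequence or first start codon. Losing only the mitochondrial pool makes a strong case. Start building this strain in week 1.

If the blot is too faint, immunoprecipitate from the purified mitochondria. The best imaging alternative is split GFP, with GFP11 on your enzyme and GFP1-10 in the matrix, which removes the competing nuclear signal.

Streak the deletion on glycerol now, but don't read much into normal growth, as many modification mutants respire well. If you have a primer extension assay for the modification, its loss from a mitochondrially encoded tRNA would add excellent functional evidence.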